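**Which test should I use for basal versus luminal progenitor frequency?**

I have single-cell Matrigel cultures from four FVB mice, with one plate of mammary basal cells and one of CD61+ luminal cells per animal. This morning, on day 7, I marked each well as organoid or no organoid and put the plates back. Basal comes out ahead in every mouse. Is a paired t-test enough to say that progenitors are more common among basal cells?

Pairing by mouse is sensible, but no test on those marks can support that sentence. Basal founders usually build big clones, whereas something like half of productive luminal clones stay out of sight. The same bias recurs in each animal, so you can get a convincing p-value even when the true frequencies match.

Fortunately, your plates are alive. Harvest them well by well with dispase and then trypsin, and include the "no organoid" wells. Put each harvest on irradiated fibroblasts in mammary colony medium with serum, EGF and 10 µM Y-27632, at 5% oxygen. Dilute only the big clones. After 6–7 days, call an original well positive if it produced an epithelial colony.

Now run your paired comparison on positive wells divided by assayed wells. In another panel, show how many colony-forming cells each clone made, correcting for dilution. You may find that the populations differ mainly in that second quantity.

If you cannot replate, label the graph "visible organoid formation". Don't just double the luminal values, because the size of the shortfall has to be measured in your system.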